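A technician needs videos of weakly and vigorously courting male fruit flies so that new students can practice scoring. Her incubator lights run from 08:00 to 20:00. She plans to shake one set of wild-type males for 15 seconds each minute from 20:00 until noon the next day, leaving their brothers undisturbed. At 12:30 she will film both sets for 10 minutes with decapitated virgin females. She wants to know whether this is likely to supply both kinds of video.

**1. When does a night on the shaker fail to produce weak courters?**

This happens when shaking covers only the 12 dark hours and testing follows just after lights-on. Courtship then stays close to normal. Moving those 12 hours four hours later reduces it, and extending the treatment to 16 hours reduces it severely.

**2. Does her plan have that weakness?**

It does not. From 20:00 to noon is 16 hours, ending four hours after lights-on, so she can expect a strong deficit. Her undisturbed males are also filmed at the same hour. She should proceed as planned and look over the first videos, since strains and chambers may differ. The shaken males will probably be slower but should still walk.

**3. Does she need another treatment group?**

She needs none for this purpose. To attribute the deficit to sleep loss, she would need males given equal total shaking in a shorter window that also ends at noon. Practice videos are equally useful whatever causes the weak courtship, so her two sets are enough.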